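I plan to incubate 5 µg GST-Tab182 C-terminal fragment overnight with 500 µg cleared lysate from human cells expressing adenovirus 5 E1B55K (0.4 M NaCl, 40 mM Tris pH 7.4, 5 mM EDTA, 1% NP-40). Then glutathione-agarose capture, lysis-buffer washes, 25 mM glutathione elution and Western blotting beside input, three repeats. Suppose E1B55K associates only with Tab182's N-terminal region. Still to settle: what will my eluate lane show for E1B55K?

A GST pull-down relies on soluble prey that reaches the eluate only through the bait. E1B55K is less ideal than a typical soluble protein because it self-associates and can form cytoplasmic aggregates. Material precipitating overnight could therefore settle with the beads. Here, though, the lysate is cleared, and 0.4 M salt with 1% NP-40 discourages nonspecific binding during incubation and washing. Glutathione also releases GST fusions selectively, leaving most precipitated or bead-stuck protein behind. A trace could survive, but a substantial band is unlikely.

Mapping with a fragment also assumes that the lysate cannot supply the missing region. Human lysate contains full-length Tab182, which could carry E1B55K and become linked to the bait through a multivalent partner such as tankyrase. That would require several successive associations to survive the washes. Five micrograms of bait is roughly 50–100 pmol, probably at least a hundred times the endogenous Tab182 present, so the bait would tend to displace full-length protein from shared partners. Bridging should contribute little.

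The eluate lane should therefore show no E1B55K band, or only a faint background trace, while the input shows a clear band near 55 kDa. The C-terminal fragment lacks the binding region, and nothing in these conditions is likely to substitute for it. Confirming bait in the eluate will show that capture and elution worked, and a GST-only lane will identify any trace as background.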